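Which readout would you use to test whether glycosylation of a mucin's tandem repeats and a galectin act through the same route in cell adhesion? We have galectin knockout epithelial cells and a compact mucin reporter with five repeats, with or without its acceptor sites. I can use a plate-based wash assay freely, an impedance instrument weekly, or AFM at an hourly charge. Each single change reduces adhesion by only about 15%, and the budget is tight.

I'd use the plate wash assay, because resolving effects this small takes many independent repeats, and it is the one you can afford to repeat.

Run both reporters in both parental and knockout cells on every plate. If the changes act independently, the double should retain about 72% of control adhesion, compared with about 85% for a fully shared route. That gap is what you need to resolve.

- Load cells with calcein AM and read each well before and after washing to correct for seeding differences.
- Pilot attachment times of 15 to 60 minutes and adjust washing until about half the control cells remain, which leaves room to see changes.
- Start with six to eight wells per condition on six separate days, with positions randomised and BSA-only wells for background.
- Match surface reporter levels by flow cytometry, since losing glycans can alter trafficking or shedding by enough to explain 15%.

Test the interaction on log-transformed daily means, with day as a block. A confidence interval covering both predictions is inconclusive. Galectin add-back strengthens the case, as it should rescue only with the glycosylated reporter.

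If washing is too noisy, spin the sealed plate upside down for a more uniform detachment force. Impedance is a useful confirmation, though it also reflects spreading. Save AFM for a specific question about binding forces.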